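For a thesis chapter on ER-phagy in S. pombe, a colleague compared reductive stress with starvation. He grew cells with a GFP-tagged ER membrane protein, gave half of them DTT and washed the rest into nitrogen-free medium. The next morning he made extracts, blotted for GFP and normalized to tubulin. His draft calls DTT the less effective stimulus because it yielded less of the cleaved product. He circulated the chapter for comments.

The data show less processing under DTT, but they leave the strength of induction open. Producing that band takes two events, transport to the vacuole and proteolysis inside it, and DTT can interfere with the second. Cells could capture more ER under DTT and still yield less product. Tubulin normalization cannot reveal this, nor could another cleavage reporter.

The chapter chiefly needs a direct count of captured cargo. I recommend these revisions.

First, repeat the experiment with untreated, 10 mM DTT and nitrogen-free arms, taking all measurements at 12 hours initially. Include an autophagy-null strain on the blots to establish whether processing depends on autophagy.

Second, put an *fsc1Δ* strain through all three arms. Its autophagosomes fail to fuse with vacuoles, so their contents can be scored regardless of protease activity. Prepare thin sections for electron microscopy after fixation in 1% glutaraldehyde and 4% potassium permanganate. Using one selection rule, examine more than 50 cells per arm and record double rings per cell, meaning autophagosomes with a membrane ring inside. Counting every autophagosome would include nonselective autophagy.

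Third, delete *yep1* in that background and tally both double rings and ordinary autophagosomes. The selectivity of this deletion is disputed, so it supports specificity only if the former vanish while the latter survive the same treatment.

Fourth, image reporter cells with normal fusion, using Cpy1-mCherry to locate vacuoles. Take the background-corrected fraction of cellular GFP fluorescence lying in vacuoles and deduct the untreated fraction. Describe this as an unvalidated estimate that pH can affect.

Finally, let capture and delivery determine the ranking, and give processing its own panel. The discussion should acknowledge that the rings' ER origin is inferred, that support for a reversed ranking is slim, and that its mechanism is unproven. Starvation may still prove stronger under his conditions.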